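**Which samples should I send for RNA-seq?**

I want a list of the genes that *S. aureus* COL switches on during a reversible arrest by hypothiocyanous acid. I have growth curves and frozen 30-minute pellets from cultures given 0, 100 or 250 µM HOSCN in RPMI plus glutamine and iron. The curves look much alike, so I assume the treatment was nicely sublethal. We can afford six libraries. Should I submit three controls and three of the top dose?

**Best answer:** Hold the submission, because those pellets do not come from arrested cells. They may contain a transcriptional response, but they cannot show what happens during a stall.

The most useful change is to move to LB. RPMI seems the better choice because it has little reduced thiol to consume HOSCN, but COL grows through 250 µM in supplemented RPMI. In LB, you can expect about an hour's delay near 135 µM and about two hours near 250 µM. RPMI probably needs at least double the dose, which a dilute enzymatic stock may not deliver. The reason is unsettled and the evidence covers only this strain, so verify it as you go.

1. Make fresh HOSCN with lactoperoxidase and filter off the enzyme.
2. Measure its bleaching of 2-nitro-5-thiobenzoate. In a 1 cm cuvette, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. Try that batch at 250 µM in both media. A stall in LB alone points to the medium, while no stall in either puts the stock in doubt.
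4. Bring three independent LB cultures to an OD540 of 0.5 and divide them. Cells remove HOSCN, so always dose at this density.
5. Give single additions of 0, 95, 135, 175 and 250 µM, topped up to equal volume with buffer, and read OD for four hours.
6. Pick a dose that holds growth beyond your 30-minute harvest and then allows recovery. About 175 µM should suit.
7. Plate before treatment and at harvest. Counts should not fall, and a recovering curve alone cannot exclude partial killing.
8. Check the HOSCN reductase transcript, *merA*. Look for roughly 30-fold induction by Northern blot, corresponding to around 100-fold by sequencing.

Then spend your six libraries on three treated LB samples and their matched controls.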